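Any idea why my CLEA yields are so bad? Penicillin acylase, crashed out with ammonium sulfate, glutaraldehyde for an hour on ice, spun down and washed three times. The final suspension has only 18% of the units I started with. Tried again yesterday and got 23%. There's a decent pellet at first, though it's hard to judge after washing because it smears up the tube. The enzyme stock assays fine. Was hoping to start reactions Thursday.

Most likely you're losing aggregate during washing, given the smearing. An hour on ice may also leave it undercrosslinked, so it redissolves once the salt goes. Run one small batch, assaying each wash before and after filtering, plus the suspension before washing.

1. If activity is in the washes but filters out, or stays on the tube, you're losing particles. Spin at 10,000 g for 10 minutes in low-binding tubes, leave a little liquid behind, and wash only twice.
2. If it passes the filter, the enzyme is redissolving. Crosslink for two to three hours at room temperature, comparing 10, 25 and 50 mM glutaraldehyde. Ammonium consumes glutaraldehyde, so check the pH stays near 7 to 8.
3. If it's already missing before washing, suspect glutaraldehyde damage or clumps that substrate can't penetrate. Disperse thoroughly and reassay with stirring. If it's still low, use less glutaraldehyde and add roughly an equal mass of BSA before precipitating.

Also redissolve a little pellet before crosslinking. If that recovers under about 90%, increase the ammonium sulfate or try PEG or tert-butanol.

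These checks fit into a day, so Thursday is realistic. Keep yesterday's batch, since you can dose it by measured units, or use soluble enzyme if the first reactions don't need recycling.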